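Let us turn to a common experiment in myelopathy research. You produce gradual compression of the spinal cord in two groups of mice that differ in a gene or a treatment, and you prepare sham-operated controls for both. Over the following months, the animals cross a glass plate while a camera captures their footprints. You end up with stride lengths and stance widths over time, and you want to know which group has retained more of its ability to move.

Now, think about how you walk when your feet hurt. You take small, careful steps, however strong your legs are. Mice guard too, and a manipulation can protect motor capacity while raising pain sensitivity. The footprints may then put your groups in exactly the wrong order.

So measure nociception whenever you record gait, at baseline and fortnightly, in shams as well. Let the animals settle for an hour, apply a 0.4 g von Frey filament ten times per paw, and count withdrawals. More than two at baseline excludes a mouse from the pain analyses. Take the mean of three tail flick latencies too, because heat responses can diverge weeks before touch responses.

At the endpoint, take the weight off the paws. Film the mice swimming at 25–30°C, and divide distance by time for uninterrupted swims without wall contact.

Only at this stage should you bring out the rotarod. The delay is a precaution, since repeated exercise might amount to physiotherapy. Train at low speed for 30 minutes on each of five days, then average three runs from 3.5 to 35 rpm, stopping at 500 seconds. Shams that all last that long could be hiding a genotype difference, so compare their swimming.

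Could fewer withdrawals just mean weaker legs? Yes, so where possible, anesthetize the mice, stimulate the sural nerve with rising currents, and record field potentials in the lumbar dorsal horn. Examine thresholds and amplitudes, because sometimes only amplitude differs.

Here is the step that matters most. Let swimming and rotarod, relative to matched shams, set your motor ranking, and present gait and pain separately. A hypersensitive group that walks worse but performs better is probably guarding. One that does worse on all three movement tests probably has a real deficit. Suspect pain, too, when gait changes before motor decline is due. With comparable sensitivity and agreeing performance tests, gait remains useful.

Support for this is slim and confined to female mice, and pain's causal role is inferred. You can check it by seeing whether a non-sedating analgesic restores the stride.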